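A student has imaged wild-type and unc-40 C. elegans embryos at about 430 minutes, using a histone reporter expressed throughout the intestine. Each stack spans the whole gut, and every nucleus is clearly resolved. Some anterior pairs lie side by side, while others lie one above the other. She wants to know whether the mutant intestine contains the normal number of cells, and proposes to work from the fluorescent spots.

Begin with how a spot arises. The reporter labels chromatin, so each intestinal nucleus gives one spot. At this embryonic stage, each intestinal cell has one nucleus. It follows that the number of cells equals the number of spots, provided that any cell caught dividing is counted consistently.

A spot's position has two sources, namely where the cell lies and where the nucleus lies within it. This causes trouble when the question is ring rotation, because nuclei can become dorsal and ventral inside cells that remain left and right. Answering that question requires membrane-labelled boundaries, scored against the body's midlines.

The student's question is about number, however, and position appears nowhere in the equality we derived. A nucleus contributes one spot whether its cell has turned or stayed put. Since the stacks cover the whole gut and resolve every nucleus, her proposal is sound.

She should step through each stack, mark each nucleus once, and total the marks per embryo. She can then compare mutant counts directly with those of stage-matched wild type.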